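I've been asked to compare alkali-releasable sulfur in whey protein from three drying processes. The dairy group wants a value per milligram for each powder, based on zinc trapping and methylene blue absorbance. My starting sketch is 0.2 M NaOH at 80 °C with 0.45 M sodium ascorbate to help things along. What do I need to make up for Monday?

Whey proteins contain cysteine, so hot alkali will liberate sulfide without help. Ascorbate could actually hurt me. At this dose, in this digest, it removes much of the signal from bovine serum albumin. I can't assume whey behaves identically, but why gamble on an unnecessary reagent?

Trisodium phosphate gives steadier albumin results than NaOH, so I'll borrow that too. Zinc has to precede the heat, or most of my signal goes. Monday's tubes will get about 0.2 M trisodium phosphate, zinc acetate and no ascorbate, then 45 minutes capped at 95 °C.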